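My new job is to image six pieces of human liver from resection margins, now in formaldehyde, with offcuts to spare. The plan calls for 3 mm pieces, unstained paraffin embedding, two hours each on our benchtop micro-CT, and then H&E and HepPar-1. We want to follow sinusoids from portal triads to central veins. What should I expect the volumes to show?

What will actually make the contrast? Every space will be packed with something nearly as dense as its surroundings, and I'll be collecting rather few photons. When two materials look almost alike to a beam, noise can swallow the border between them.

Here that means protein against wax, seen with a laboratory tube. I may well get an outline and some large vessels around a nearly uniform interior, probably because of that small density step. Sinusoids could seem to end where they really continue.

I can't be sure of it, though. Laboratories get mixed results, and some resolve nuclei in wax, although liver can be stubborn. So I'll hold back the six and embed one offcut. It gets a narrow core, a much longer scan, drift correction and phase retrieval, and then I'll compare the slices with its own stained sections.

If I still can't follow sinusoids, I'll freeze-dry another, without eosin: acidify with acetic acid, wash in phosphate-buffered saline and ultrapure water, dehydrate in ethanol, snap-freeze and lyophilise to constant mass. Scanned dry, it should show the channels, largely in their original arrangement, at perhaps two-thirds of their length. I'll measure it before and after drying, then rehydrate, embed, and check both stains against a conventionally processed neighbour.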